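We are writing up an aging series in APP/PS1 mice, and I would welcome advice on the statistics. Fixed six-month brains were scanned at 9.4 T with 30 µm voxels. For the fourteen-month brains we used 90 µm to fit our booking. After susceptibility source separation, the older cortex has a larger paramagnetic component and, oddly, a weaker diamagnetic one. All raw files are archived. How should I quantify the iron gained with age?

First bring both ages to the same resolution. With DECOMPOSE-QSM, going from 30 to 90 µm can raise cortical paramagnetic susceptibility (PCS) and lower diamagnetic magnitude (|DCS|) in identical tissue. Your protocol change could therefore produce both observations. Small, mostly diamagnetic plaques probably become diluted and their fields poorly sampled.

1. Denoise the complex data and retain matching echoes, roughly 3–15 ms.
2. Crop the younger brains' k-space to 45, 60 and 90 µm at a fixed field of view.
3. Redo unwrapping, background removal, per-echo inversion and decomposition, holding physical kernel sizes constant. Smoothing existing maps will not reproduce the bias.
4. Plot net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) against voxel size in matched cortex, omitting vessels and artifacts.
5. Estimate the age difference using only 90 µm reconstructions, with one value per mouse.

Support for this effect is limited and there is no general correction factor, so rescan some older brains at 30 µm to see their own shift. Check any surviving PCS increase against ferritin staining before calling it iron.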